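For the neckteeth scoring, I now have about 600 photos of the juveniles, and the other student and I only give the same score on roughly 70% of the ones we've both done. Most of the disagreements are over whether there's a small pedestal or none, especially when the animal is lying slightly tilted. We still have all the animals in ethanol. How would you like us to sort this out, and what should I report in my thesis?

I'd like you to agree a written scoring rule, re-photograph the tilted animals, and then rescore blind. Small pedestals are the hardest call in this scoring, so 70% on a first pass is fixable, and you shouldn't need to retake all 600.

Start by going through about 30 disagreements together with the treatments hidden. Define a small pedestal by something visible, such as a distinct bulge above the smooth curve of the neck, and make a reference sheet with clear and borderline examples. Score teeth and pedestal separately. Agree what counts as a usable side view too, and mark anything else as unscorable rather than absent.

Next, screen all the photos for orientation, including those you agreed on, since tilt can fool you both. Remount the failures on their sides in a little glycerol under a supported coverslip, keeping magnification and lighting fixed. Try ten first, moving them into glycerol gradually, because preservation and transfer can distort the outline. If animals were stored together and can't be matched to photos, redo the whole tube.

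Then independently score a fresh set of about 100 with coded filenames. I'd aim for a weighted kappa around 0.8. If you reach that, one of you can score everything, with the other checking a random 20%. Don't divide the work by treatment. If good images still leave you disagreeing, merge the none and small categories or use tooth count as the main measure, deciding before you look at treatment effects.

In the thesis, give the rule and reference images, the blinding, and the numbers re-photographed and excluded per treatment. Report the initial 70%, then the final agreement and weighted kappa with its confidence interval and sample size, and say how remaining disagreements were settled. Keep the original scores, and show whether your conclusion holds with borderline pedestals counted either way.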